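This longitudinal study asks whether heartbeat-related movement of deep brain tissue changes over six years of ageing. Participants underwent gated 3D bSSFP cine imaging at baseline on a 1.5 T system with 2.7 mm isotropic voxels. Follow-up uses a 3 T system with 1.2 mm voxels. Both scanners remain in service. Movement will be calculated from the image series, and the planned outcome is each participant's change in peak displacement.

Direct subtraction could produce a false decline, because phase-based optical flow can overstate displacement at resolutions coarser than approximately 1.8 mm. Identical matrices and physical smoothing offer no guarantee against this. Since motion is inferred from intensity, partial volume need not dampen it. The bias remains unquantified, so no correction factor will be applied. Volunteers will instead complete both protocols twice. Change will be interpreted only if protocol differences fall within repeat-scan variability. Otherwise, the 1.2 mm visit will become the baseline for a further visit at that resolution.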